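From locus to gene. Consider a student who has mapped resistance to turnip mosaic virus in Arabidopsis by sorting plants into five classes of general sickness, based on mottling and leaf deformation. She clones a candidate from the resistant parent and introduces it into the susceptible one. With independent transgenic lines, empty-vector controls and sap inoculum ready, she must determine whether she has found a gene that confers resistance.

General classes serve well when symptoms vary together, as they often do during mapping. An isolated gene, however, may suppress one symptom and reduce virus tenfold while leaving another nearly intact. The surviving symptom then fixes the class, and real resistance is overlooked.

The student should give every plant one score for mottling and another for deformation, each from 1 (absent) to 5 (severe throughout), and keep them apart during analysis. She scores blind, against mocks of the same line, on several dates. For each symptom she compares lines with empty-vector controls using Mann–Whitney tests, corrected for multiple comparisons. Equalling the resistant parent is not required.

She also measures viral RNA in young leaves by RT-qPCR and calculates control load divided by line load. Since support for this approach comes from one gene against a different virus, her own data must show which symptom follows load. She names that symptom before repeating the experiment.

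Resistance requires reproducibly less virus and at least one reduced symptom in independent lines. Lingering symptoms indicate incomplete protection, whereas milder disease with undiminished virus suggests tolerance.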